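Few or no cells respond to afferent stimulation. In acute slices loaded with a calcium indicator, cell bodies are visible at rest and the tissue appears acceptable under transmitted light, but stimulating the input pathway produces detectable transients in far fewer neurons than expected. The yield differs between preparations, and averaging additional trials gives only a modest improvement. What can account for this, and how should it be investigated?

Most likely, the input is largely subthreshold, since somatic calcium signals mainly report spikes. Variable yield suggests that slicing severs differing numbers of afferents. Poor stimulation, insensitive imaging and unhealthy cells are the other candidates.

1. Record a field potential while increasing current. If the fibre volley and synaptic response are absent, check the stimulator, reposition the electrode, then adjust the cutting angle. A volley alone suggests failed transmission, so check ACSF calcium.
2. Patch a loaded cell and evoke spikes while imaging. If these are invisible, improve loading or acquisition speed. Image below the damaged surface, avoiding bright, unchanging cells.
3. Record during pathway stimulation. Small EPSPs confirm subthreshold drive, so try five pulses at 20 to 40 Hz.

If long projections remain unreliable, stimulate closer to the target.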